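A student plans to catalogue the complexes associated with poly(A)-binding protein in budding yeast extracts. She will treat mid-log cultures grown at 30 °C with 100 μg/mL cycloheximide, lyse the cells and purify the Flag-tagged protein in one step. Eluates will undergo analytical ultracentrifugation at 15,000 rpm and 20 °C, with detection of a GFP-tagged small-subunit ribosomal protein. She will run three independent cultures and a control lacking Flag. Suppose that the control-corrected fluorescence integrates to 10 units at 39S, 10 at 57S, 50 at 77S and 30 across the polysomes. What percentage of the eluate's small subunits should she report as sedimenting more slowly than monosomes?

Let's start with what we are counting. Each small subunit carries one GFP, so fluorescence counts subunits directly, and polysomes need no correction for ribosome number. We have 100 units in total, with 20 running behind the 77S monosomes.

Could the run miss material? At 15,000 rpm and a radius of roughly 6.5 cm, a 39S particle moves about 0.2 cm per hour, a monosome about 0.45 and a 200S polysome a little over 1. With a column about a centimetre long and scans every few minutes, we have time to record all of these.

Could the 39S and 57S particles be fragments made during lysis? Cycloheximide stabilises elongating ribosomes, and magnesium-containing buffer normally keeps them intact for hours, so extensive splitting is unlikely. Some breakage could matter if we claimed that these particles exist at these levels in living cells. However, we are asked about the eluate, and a subunit released during preparation is still a slowly sedimenting subunit in that eluate.

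She should therefore report (10 + 10)/100, or 20%, of the eluate's small subunits as sedimenting more slowly than monosomes, with 10% at 39S and 10% at 57S.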